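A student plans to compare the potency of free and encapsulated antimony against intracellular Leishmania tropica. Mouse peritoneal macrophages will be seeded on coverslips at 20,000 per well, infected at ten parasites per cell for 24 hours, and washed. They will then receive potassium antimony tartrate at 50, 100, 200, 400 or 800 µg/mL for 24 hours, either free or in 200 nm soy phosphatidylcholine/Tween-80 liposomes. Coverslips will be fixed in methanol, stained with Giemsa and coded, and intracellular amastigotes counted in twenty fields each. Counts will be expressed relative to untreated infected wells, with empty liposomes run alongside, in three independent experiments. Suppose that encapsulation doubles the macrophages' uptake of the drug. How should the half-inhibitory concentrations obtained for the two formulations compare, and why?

Let's follow one infected macrophage. We wash it, then bathe it in potassium antimony tartrate. This is trivalent antimony, which attacks host thiols directly, unlike the pentavalent drugs that cells tolerate at hundreds of µg/mL. Our lowest dose is about 150 µM antimony and our highest about 2.4 mM, whereas macrophages typically suffer at roughly micromolar to tens of micromolar levels over a day.

Within hours, our cell's glutathione defences and mitochondria are failing. It rounds up, dies and probably leaves the coverslip before fixation. Liposomes that double its uptake only hasten this. We then count fewer amastigotes largely because their hosts are gone, and empty liposomes cannot reveal that. Counting per surviving cell won't rescue us either, since amastigotes are also sensitive well below these doses.

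So although doubled uptake might halve the IC50 in healthy cells, we probably won't obtain a meaningful IC50 for either formulation. Both should give counts near the floor from 50 µg/mL upward, with sparse, damaged monolayers. We should first measure viability in uninfected macrophages over roughly 0.1–50 µg/mL, then compare formulations at tolerated doses, recording both macrophages per field and amastigotes per macrophage.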